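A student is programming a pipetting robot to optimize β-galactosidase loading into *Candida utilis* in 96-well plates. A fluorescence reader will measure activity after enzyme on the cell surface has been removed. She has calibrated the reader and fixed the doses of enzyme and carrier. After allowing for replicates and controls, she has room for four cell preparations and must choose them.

**Should any wells go to spheroplasts?** With the peptide carrier Xfect, she can omit them. Even this bulky tetramer reaches similar levels in walled cells, which tolerate pipetting better.

**Which four preparations deserve the space?** She should test intact early-log and mid-log cells, each in PBS and in salt-free 10 mM MES at pH 6.0. Buffer is likely to matter most.

**What should she expect?** Early-log cells in MES should give roughly double or triple the activity of the usual PBS preparation. Support comes from a single strain, so her plate must confirm it.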